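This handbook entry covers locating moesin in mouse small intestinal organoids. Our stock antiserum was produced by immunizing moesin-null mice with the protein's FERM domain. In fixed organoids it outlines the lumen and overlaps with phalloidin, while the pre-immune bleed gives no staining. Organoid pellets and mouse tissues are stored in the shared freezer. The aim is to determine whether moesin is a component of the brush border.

1. **Measure the family in these organoids first.** Blot 25 µg of lysate from the culture stage you image beside spleen, which is rich in moesin. Probe for moesin, ezrin and radixin. Include about 2–8 ng of purified standards per blot and adjust them to bracket the samples, since different antibodies give different signals per nanogram. This step matters most because intestinal epithelium is rich in ezrin and may contain very little moesin. Whole intestine is no substitute, as it includes blood vessels and immune cells.

2. **Judge what could supply the staining.** Moesin's approximate share is T/(T + rP), where T is moesin abundance, P is paralog abundance and r is relative reactivity toward the paralog. When T is very small, slight cross-reactivity dominates. Do not set r to zero because the immunized mice expressed ezrin. Tolerance can fail, although how often is unknown.

3. **Identify bands genetically.** Use material expressing both proteins. Moesin's band must disappear with moesin deletion. A remaining band that weakens with one ezrin allele and vanishes with none is ezrin.

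4. **Stain wild-type, moesin-null and ezrin-null organoids together.** Verified knockdowns are acceptable. Keep all settings identical. Signal remaining without moesin is not moesin, and its loss without ezrin identifies the source. Blots cannot predict binding in fixed cells or prove complete absence. Phalloidin overlap fits either protein, and the pre-immune bleed predates any cross-reactive antibodies induced by immunization.

5. **Correct the reagent or the model.** Adsorb cross-reactive serum against the purified paralog, then repeat steps 3 and 4. If moesin is undetectable, study it in cells that express it. Unadsorbed serum remains usable on blots that resolve the bands.

6. **Match the claim to the evidence.** Until validation succeeds, record only that the antiserum labels the brush border. If moesin is scarce and ezrin is abundant and recognized, add that the staining may well be ezrin.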